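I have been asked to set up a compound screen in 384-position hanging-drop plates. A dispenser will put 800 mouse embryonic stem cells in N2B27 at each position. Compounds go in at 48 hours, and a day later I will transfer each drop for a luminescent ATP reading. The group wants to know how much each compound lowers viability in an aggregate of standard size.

What will one reading represent? The luminometer adds up everything in the drop, so it cannot tell me whether I had one aggregate or five. In ordinary N2B27 drops, these cells make several of unequal size, unlike the single one they make with serum and LIF. Our plates shape the drop differently, so I need to look.

I will photograph about ten undisturbed positions at 48 hours and count and size their contents, including the little aggregates. One in each would let us proceed. With a mean of k per drop, the average aggregate starts from no more than 800/k cells, and dividing the signal by k would not make a mixed population standard.

Non-adherent, round-bottomed 96-well plates give one aggregate per well in this medium. That makes them the best bet for a screen defined by size, though better uniformity than drops is unproven and I would still measure diameters.

I will book the microscope before ordering compounds, and move the screen into wells unless the drops hold single aggregates.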